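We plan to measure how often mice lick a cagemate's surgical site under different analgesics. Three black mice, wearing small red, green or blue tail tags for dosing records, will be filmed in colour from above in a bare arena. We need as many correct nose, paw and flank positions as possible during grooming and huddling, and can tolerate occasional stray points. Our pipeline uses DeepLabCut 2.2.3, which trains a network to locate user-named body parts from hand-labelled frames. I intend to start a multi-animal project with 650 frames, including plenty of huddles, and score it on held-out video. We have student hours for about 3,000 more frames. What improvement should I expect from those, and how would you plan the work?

The return on those frames depends on where points get lost. A multi-animal project first detects body parts, then assembles them into mice and links them through time. More labels help detection, and somewhat help assembly, but in a heap of black fur a correctly detected nose can still be discarded because it cannot be joined to a body. That caution works against you, since you want coverage and can tolerate strays.

Could the problem simply be too few examples of contact? Your first set is already rich in huddles and the arena is bare, so I doubt that it will dominate. Paws hidden beneath a mouse will stay hidden however much you label. I would therefore expect modest gains from the extra 3,000 frames, with gaps persisting just where licking happens.

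But do you need assembly at all? It exists to separate interchangeable animals, and your dosing tags make these three distinguishable on colour video. Since body parts can have any names, a single-animal project can treat the trio as one creature with a red nose, a green nose, a blue nose and so on. It returns a best position for every part in every frame, with no assembly step to throw detections away. Turning on identity learning in the multi-animal project would also exploit the tags, but would ordinarily retain that step.

The strongest objection is that the tags are small, far from the nose and sometimes buried, so points could land on the wrong mouse. The network sees a broad region around each point, which makes me moderately confident that it will recover more correct positions overall, though tight huddles remain a risk.

I would label the 650 frames with identities matched to tag colour and build the single-animal version, keeping greyscale and hue augmentation off. Train your multi-animal version from the same labels, and compare correctly placed, correctly attributed points in held-out grooming and huddles, counting missing points as failures. Then spend the student hours on the winner's mistakes, expecting that to be the single-animal model.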